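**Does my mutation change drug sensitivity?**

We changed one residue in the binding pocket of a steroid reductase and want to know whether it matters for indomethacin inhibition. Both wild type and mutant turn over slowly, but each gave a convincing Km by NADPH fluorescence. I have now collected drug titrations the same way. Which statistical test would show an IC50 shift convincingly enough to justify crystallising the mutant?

**Best answer:** Compare log IC50 values across independent experiments, but obtain them by measuring the steroid product. Otherwise, an apparent shift could be optical.

Indomethacin suppresses NADPH fluorescence while reducing your already weak rates. An enzyme-free blank can end up falling more steeply than its reaction, and the slower protein is especially vulnerable. Good Km fits do not test for this, and recalibrating NADPH at each dose cannot turn a negative rate positive.

Confirm that both proteins make the same single product. Run triplicate titrations at the same [S]/Km, slightly below one, with solvent controls and enzyme-free blanks. Stop with cold acetonitrile within each protein's linear period. Add internal standard, extract, derivatise and quantify by GC-MS against authentic product, checking that blanks contain none.

Calculate v = [product]/time and fit v/v₀ = 1/[1 + ([I]/IC50)^h], with v₀ the uninhibited rate and h the slope factor. Apply a t-test to the log IC50 values and report the fold shift with its confidence interval.

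Evidence for this failure comes from one system. To check yours, record fluorescence before stopping the same wells.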